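Seeing cytomegalovirus stick normally to chilled cells despite an inhibitor, a hasty reader would declare attachment unharmed. At body temperature, however, the same inhibitor can reduce the number of particles retained. The cold test possibly captures only a first, loose tether, and misses the firmer grip that follows. Any test that stops before the demanding step risks awarding too many passes.

Here is a decision from genetics.

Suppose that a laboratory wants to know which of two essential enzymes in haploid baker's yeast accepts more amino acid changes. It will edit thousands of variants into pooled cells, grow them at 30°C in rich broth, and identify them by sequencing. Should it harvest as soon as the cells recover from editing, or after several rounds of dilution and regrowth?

Turning up in the first harvest is like sticking in the cold, and multiplying for generations is the firmer grip. A cell with a ruined gene might meet the first standard alone, making its enzyme look more forgiving than it is.

In E. coli, defective variants do outlast recovery, probably thanks to spare enzyme capacity, and they disappear faster for some genes than others. Early comparisons are therefore unevenly inflated. For yeast this is a suspicion, which the later harvest can test. Unlike the virus assay, it calls for more time, with no change of temperature. The laboratory should start with about 15 additional generations, sampling every five and plotting the fraction of variants lost. It should compare the enzymes at one shared point where both curves have levelled off, and continue if either is still climbing.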